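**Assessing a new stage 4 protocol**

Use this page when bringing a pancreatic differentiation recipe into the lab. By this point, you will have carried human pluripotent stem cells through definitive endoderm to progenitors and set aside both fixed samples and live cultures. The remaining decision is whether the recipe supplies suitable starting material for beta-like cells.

Recipes are commonly accepted for high PDX1/NKX6.1 and little premature endocrine differentiation, but without BMP inhibition this can pass progenitors that express intestinal genes and barely induce.

1. Co-stain CDX2 and report its frequency among PDX1+/NKX6.1+ cells, because the warning lies inside that gate.
2. If it is frequent, test continuous Noggin (50 ng/mL, stages 2–4), which can reduce it and raise beta-like yield.
3. Base acceptance on C-peptide+/NKX6.1+ yield after parallel inductions, because losing CDX2 is insufficient. An early LDN193189 pulse lowers it too, with no endocrine improvement.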